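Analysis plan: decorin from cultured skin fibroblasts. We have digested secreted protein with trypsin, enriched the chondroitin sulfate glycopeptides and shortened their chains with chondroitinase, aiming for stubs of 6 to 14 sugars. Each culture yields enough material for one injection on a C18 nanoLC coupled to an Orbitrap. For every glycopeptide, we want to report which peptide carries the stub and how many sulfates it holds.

We will run positive mode only, with gentle nanospray near 1.8 kV. Sulfate is lost extensively during collisional fragmentation (HCD), but source loss appears limited, so polarity switching would spend cycle time for little gain. HCD will identify the peptide, and the intact neutral monoisotopic precursor mass M will give the sulfate count: s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the unsaturated hexasaccharide. Because the evidence comes from one setup, we will overlay precursor chromatograms 79.9568 Da apart. If lighter forms exactly track heavier ones, we will soften the source and treat existing counts as minimums.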